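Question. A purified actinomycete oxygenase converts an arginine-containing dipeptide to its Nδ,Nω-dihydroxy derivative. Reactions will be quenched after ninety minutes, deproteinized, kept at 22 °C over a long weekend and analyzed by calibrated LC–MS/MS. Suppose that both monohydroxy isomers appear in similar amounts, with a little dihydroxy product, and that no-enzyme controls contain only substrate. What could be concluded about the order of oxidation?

Model answer. Background oxidation of the substrate is the obvious concern, but the clean controls exclude it.

The harder issue is that a sequence of events is being inferred from a mixture several days old. Unless stabilized, reactive compounds are progressively replaced by their descendants. The cofactor NADP offers a precedent: routine profiling can get the direction of a change wrong, probably because its forms break down and exchange during preparation and storage.

Here the dihydroxy peptide could be the parent of either monohydroxy species. Its own abundance would be understated, and an enzyme with a fixed order could seem to choose at random. The controls are silent on this, having never held any dihydroxy peptide.

No order, or lack of order, can therefore be concluded. Free Nδ,Nω-dihydroxyarginine probably reverts to monohydroxyarginine nonenzymatically, so an apparent intermediate may come from the final product. That is grounds for suspecting the peptide, though it is not proof.

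Repeat the assay with prompt analysis and an internal standard. Reanalyze the same protein-free samples after hours, a day and a week at room temperature, noting which isomers increase as the dihydroxy peptide is lost. Also sample the reaction early, when a breakdown product should lag behind the dihydroxy species, and supply each monohydroxy peptide separately to see which the enzyme carries forward.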